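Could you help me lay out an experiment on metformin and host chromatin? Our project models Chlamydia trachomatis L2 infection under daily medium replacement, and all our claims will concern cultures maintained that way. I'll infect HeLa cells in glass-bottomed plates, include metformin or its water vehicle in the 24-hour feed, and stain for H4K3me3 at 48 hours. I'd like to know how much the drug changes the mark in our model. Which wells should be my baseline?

Use infected wells that receive vehicle in the same 24-hour feed as your baseline. They represent your model exactly and differ from the treated wells only by the drug.

Replacing the medium at that point does partly suppress histone hypermethylation in Chlamydia-infected HeLa cells. That causes trouble when someone takes refed controls to show the full effect of an undisturbed infection. Your claims concern cultures fed daily, so whatever feeding does, and however it does it, belongs to the system you have chosen to study. You can proceed normally.

1. Set up four groups: infected with metformin, infected with vehicle, uninfected with metformin, and uninfected with vehicle. Seed them at the same density and spread replicate wells across the plate.
2. Infect the appropriate wells from a single inoculum, and put the uninfected wells through matching mock handling.
3. Prepare both feeds from one bottle of warmed complete medium. Add metformin stock to one portion and an equal volume of water to the other.
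4. At 24 hours, replace the medium in every well, keeping volumes and time outside the incubator alike.
5. At 48 hours, fix all groups together. Stain for H4K3me3, DNA and chlamydial inclusions, and image with constant settings.
6. Measure host nuclear intensity across many cells. Hypermethylation appears in only some infected cells, so inspect the distribution as well as the average.
7. Calculate the difference between infected metformin wells and infected vehicle wells. The uninfected pair will tell you whether the drug also shifts the mark without infection. Repeat with independent infections to estimate the uncertainty.

Keep your feeding schedule, state it in the methods, and report the result as the effect of metformin in infected cultures given fresh medium daily.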